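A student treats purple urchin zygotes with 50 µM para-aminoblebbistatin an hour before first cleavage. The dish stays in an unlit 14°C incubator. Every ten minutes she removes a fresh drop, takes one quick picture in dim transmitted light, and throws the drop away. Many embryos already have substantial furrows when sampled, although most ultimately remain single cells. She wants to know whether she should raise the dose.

**When can furrowing give a misleading impression of this drug's strength?**

It can mislead after bright illumination. About 5–7 minutes of intense white fiber-optic light can release even a 100 µM block with the drug still present.

**Does that explain her furrows?**

No. Her culture stayed dark, and each drop received only one brief, dim look. The ordinary reading, partial inhibition at 50 µM, is right.

**What should she do next?**

She should repeat at 100 µM, vortexing the stock rapidly into calcium-free seawater, and keep her sampling routine.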